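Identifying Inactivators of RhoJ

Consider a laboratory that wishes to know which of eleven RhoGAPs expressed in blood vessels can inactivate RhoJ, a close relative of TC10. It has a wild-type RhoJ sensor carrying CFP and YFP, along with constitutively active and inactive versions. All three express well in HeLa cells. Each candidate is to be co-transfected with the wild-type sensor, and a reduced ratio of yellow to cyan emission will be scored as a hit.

The most consequential choice is how the cells are prepared for reading. A trypsinized suspension is convenient, but trypsinization can switch a sensor off. Overexpressed TC10 sensor in HEK293T cells goes from nearly full activity to baseline, which leaves a GAP no signal to reduce. Uniform handling cannot correct this, and chilling should not be presumed to prevent it. The evidence covers only that sensor and line, so the behavior of RhoJ must be checked.

1. Measure the three sensors in both attached and trypsinized cells. Excite near 433 nm, record from 450 to 600 nm, and subtract a sensor-free blank. Define R as the intensity near 527 nm divided by that near 475 nm.
2. Locate the wild-type sensor within each preparation as (R − R_inactive)/(R_active − R_inactive). A value near one leaves room to detect GAPs. Keep the cells attached unless the suspension also proves to retain a high value.
3. Plate the screen on a coated surface that can be read directly. Carry along the blank, sensor alone, both mutants, a known GAP for the GTPase and an unrelated GAP.
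4. After about 48 hours, rinse gently and fix the monolayers, initially trying 3.7% formaldehyde for 15 minutes followed by PBS washes. Establish with live attached controls that the range is preserved.
5. Read several positions per well under PBS with bottom optics. Widefield ratio imaging is the alternative when plate background is high.
6. Recalculate the sensor-only position. Negative results carry no information if it lies near zero or the known GAP has no effect.
7. Compare candidates with sensor alone in at least three independent transfections. Where possible, examine both full-length proteins and catalytic domains, which may disagree.

A hit shows that the overexpressed protein can reduce activity in cells, without establishing direct action. For a later GEF screen, the requirement is reversed. If detachment lowers the baseline, the cells should be trypsinized deliberately and scored for an increased ratio.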